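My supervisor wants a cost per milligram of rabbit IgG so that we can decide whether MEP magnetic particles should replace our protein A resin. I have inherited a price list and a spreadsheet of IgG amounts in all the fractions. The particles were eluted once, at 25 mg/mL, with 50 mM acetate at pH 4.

Normally I would divide cost by recovered IgG, but that would price an elution that may leave four fifths behind. More acid is unlikely to rescue it, since acetate strength and particle crowding can dominate. Before costing, I will elute for ten minutes at 20 mg/mL in 0.5 M total acetate, pH 4, hoping for about three quarters released. Because results vary between labs, I will also check IgG yield and albumin carryover across 0.05–1 M. Then I will price the weakest sufficient buffer, including any cleanup for lost purity.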